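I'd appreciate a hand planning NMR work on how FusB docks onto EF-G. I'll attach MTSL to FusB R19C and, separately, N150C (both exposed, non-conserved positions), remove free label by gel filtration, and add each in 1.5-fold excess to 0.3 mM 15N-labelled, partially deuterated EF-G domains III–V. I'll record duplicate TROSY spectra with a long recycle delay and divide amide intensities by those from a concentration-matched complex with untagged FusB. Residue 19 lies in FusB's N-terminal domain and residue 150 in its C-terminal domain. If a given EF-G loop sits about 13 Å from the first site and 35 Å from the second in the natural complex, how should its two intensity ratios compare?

The label first has to reach the intended cysteine on a correctly folded protein. Substitutions at exposed, non-conserved positions rarely disturb a fold, and erasing a 22 Å difference would take a gross rearrangement. Local changes and the flexible tether contribute only a few ångströms. Matching EF-G chemical shifts in the labelled and untagged complexes would confirm normal docking.

MTSL could also react with the native cysteines of FusB's C-terminal zinc finger. This deserves more attention, because zinc loss would damage the binding domain. However, thiolates held in a structural zinc site generally react much more slowly than an exposed cysteine, so brief labelling with a modest excess should favour the engineered position. An intact mass showing one adduct, together with retained zinc, would verify this.

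After gel filtration, the label could be reduced or released, so the buffer must be free of reductant. Any complex lacking an active radical retains its full signal, meaning that 10% inactive label would lift a ratio of zero to about 0.1 without obscuring the contrast. Binding is tight enough to saturate EF-G, and the roughly 0.15 mM of surplus FusB is too dilute to cause much relaxation through random collisions.

In the complex, the added relaxation falls with the sixth power of distance, so the two sites differ by (35/13)^6, or about 380-fold. Assuming a correlation time near 30 ns, rough rates are 300 per second at 13 Å and under 1 per second at 35 Å, against intrinsic rates of a few tens per second.

The loop should therefore give a ratio near zero with R19C, probably below 0.1 with its peaks vanishing, and about 0.95–1.0 with N150C. These readings place it close to residue 19 and far from residue 150, and should be used as distance bounds, roughly under 15 Å and over 25 Å respectively.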